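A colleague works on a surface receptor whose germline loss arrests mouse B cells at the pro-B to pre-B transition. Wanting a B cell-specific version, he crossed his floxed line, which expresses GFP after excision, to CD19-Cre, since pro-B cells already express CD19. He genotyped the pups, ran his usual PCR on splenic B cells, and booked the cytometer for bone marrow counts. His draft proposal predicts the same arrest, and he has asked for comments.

The prediction is premature. CD19 expression tells us when Cre can start working, but excision takes time, some cells escape, and receptor made earlier has to decay. Cells could pass the transition with ample protein and still look thoroughly deleted in the spleen.

The most useful addition is a marrow pilot. In pro-B, pre-B, immature and mature cells, he should record the GFP-positive fraction and stain the receptor. Residual protein is (GFP-positive intensity − background) / (control intensity at the same stage − background). He should keep his prediction only if most cells have lost the receptor before the transition. If it disappears afterwards, normal counts are quite plausible.

He should also compare GFP-positive and GFP-negative cells within each mouse. A deleted share that grows with maturity suggests continuing, tolerated excision, whereas a shrinking share suggests that escapees are favoured. Germline knockouts belong in the same run as a reference.

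Should protein persist, normal marrow cannot show that B cells do without this receptor. An earlier driver such as Mb1-Cre, validated in the same way, would be the next step.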